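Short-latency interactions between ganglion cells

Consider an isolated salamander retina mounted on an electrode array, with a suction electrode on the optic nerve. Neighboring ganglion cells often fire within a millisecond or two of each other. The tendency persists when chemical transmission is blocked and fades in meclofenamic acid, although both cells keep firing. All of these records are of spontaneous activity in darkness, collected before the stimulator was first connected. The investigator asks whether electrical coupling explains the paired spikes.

The standard analysis is a cross-correlogram. For each spike in one cell, count the other cell's spikes at surrounding delays, using 0.5 ms bins. Divide by the count expected under independence, which is the product of the two firing rates, the recording duration and the bin width. Verify that spike sorting has not confused the units, and compare the peaks across conditions. Narrow peaks on either side of zero that withstand chemical blockade but shrink with a gap-junction blocker support reciprocal coupling.

A different interpretation must be considered when extra firing follows a shock to the whole optic nerve. Massed stimulation may itself change excitability for tens of milliseconds, so that even a cell without an antidromic spike can fire more for reasons unrelated to coupling. Each phase of such a response requires its own test.

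These spikes, however, were recorded before any shock was delivered, so there is no aftereffect of stimulation to separate out. The investigator should proceed with the correlograms and report the fast synchrony as evidence of electrical coupling.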